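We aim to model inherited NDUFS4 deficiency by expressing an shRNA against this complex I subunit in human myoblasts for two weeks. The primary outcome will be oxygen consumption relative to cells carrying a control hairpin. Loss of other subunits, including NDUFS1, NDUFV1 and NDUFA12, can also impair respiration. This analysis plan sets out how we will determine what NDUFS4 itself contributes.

The customary check, confirming NDUFS4 loss alone, would miss any depletion of its partners. In fly larval motor neurons, Rbp knockdown also removes about two-thirds of its partner Unc-13A from active zones, and something comparable could occur here. We will therefore measure NDUFS1, NDUFV1 and NDUFA12 mRNA and protein alongside the target and an unrelated gene, with replication sufficient to detect a 30–50% decline. If confidence intervals exclude meaningful partner loss, NDUFS4 will be our leading explanation. If any partner falls, we will report the respiratory phenotype as that of a combined perturbation.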